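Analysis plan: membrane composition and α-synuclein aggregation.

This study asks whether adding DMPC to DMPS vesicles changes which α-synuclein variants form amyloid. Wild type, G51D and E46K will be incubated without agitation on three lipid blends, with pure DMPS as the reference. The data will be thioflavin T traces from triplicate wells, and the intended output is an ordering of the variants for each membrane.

The conventional endpoint would be fluorescence once wild type levels off. We will avoid it because, on pure DMPS, variants that look stalled for 200–300 h can later exceed wild type about fiftyfold. Timings for blends are unestablished, so each gets a 600 h pilot, and its slowest variant's last transition will set the final duration, with 400 h as our minimum. Gain will leave over a hundredfold headroom above the wild-type plateau. Circular dichroism and electron microscopy will track structure throughout, including flat stretches. Orderings will be reported at multiple matched times.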